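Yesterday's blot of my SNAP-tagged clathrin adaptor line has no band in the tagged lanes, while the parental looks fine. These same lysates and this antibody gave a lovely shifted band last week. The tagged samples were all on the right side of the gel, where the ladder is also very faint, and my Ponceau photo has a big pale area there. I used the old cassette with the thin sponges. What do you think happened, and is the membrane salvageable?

The transfer almost certainly failed on the right side, probably because the thin sponges left poor contact between gel and membrane. A large trapped bubble would look similar. The pale Ponceau patch and faint ladder both show that little protein arrived, so there is no reason to suspect your line or antibody.

Those lanes aren't salvageable, since reprobing cannot recover missing protein. A longer exposure might reveal a trace, but nothing you could quantify. I would rerun the same lysates:

1. Load parental and tagged samples next to each other, with ladder on both sides.
2. Use a cassette that closes firmly and fresh sponges. If you only have thin ones, add another sponge or extra filter paper until the stack is snug.
3. Wet the membrane evenly, using methanol first for PVDF. Assemble under buffer and roll out bubbles at each layer.
4. Use last week's transfer settings, since they worked for this fusion.
5. Check the Ponceau before blocking, and continue only if it is even.

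If the patch returns, Coomassie stain the transferred gel. Protein left in the matching area confirms a local transfer fault, and I would then try another transfer module. Throw out the flattened sponges so that nobody else loses a blot to them.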